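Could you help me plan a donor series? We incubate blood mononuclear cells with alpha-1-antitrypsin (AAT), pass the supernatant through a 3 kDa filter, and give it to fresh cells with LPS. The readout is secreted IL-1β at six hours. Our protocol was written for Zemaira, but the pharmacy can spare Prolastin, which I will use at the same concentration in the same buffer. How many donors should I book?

Your change of product could remove the effect altogether. Suppression tracks AAT's free Cys232 thiol, abundant in Zemaira, whose purification includes a reducing step, but scarce in Prolastin. Matching buffers will not free it, so expect roughly zero suppression. ATP-triggered assays favor the opposite form and cannot guide you.

Before booking anyone, run a fluorimetric thiol assay on your buffer-exchanged lot beside a known active lot. Divide blank-corrected thiol molarity by protein molarity. If yours is thiol-poor, keep it as a comparator, obtain thiol-rich material, and size the series from a pilot with that.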